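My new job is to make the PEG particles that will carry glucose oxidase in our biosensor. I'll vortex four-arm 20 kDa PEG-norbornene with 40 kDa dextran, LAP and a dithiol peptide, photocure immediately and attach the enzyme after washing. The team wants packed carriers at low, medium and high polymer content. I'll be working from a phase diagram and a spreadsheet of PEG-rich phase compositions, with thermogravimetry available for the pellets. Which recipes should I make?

It is tempting to pick three well-separated PEG-rich compositions from the spreadsheet. But those are equilibrium endpoints, and a pellet cured straight off the vortexer doesn't follow them. I could end up with three nearly identical carriers. What I need to spread out is overall PEG, because pellet content increases linearly with it.

I'll take 2.3, 3.7 and 5.1 wt% PEG with around 30% dextran, using the diagram to stay in the two-phase region. The team should expect a modest spread, as twice the PEG buys only about 50% more polymer.

I'll hold LAP at 5 mM and thiol:norbornene at 0.75. Each tube gets 90 seconds of vortexing and goes directly under 365 nm light at 50 mW/cm² for 180 seconds. Leaving the low batch on the bench for long could push its content up and spoil the series.

Before adding enzyme, I'll swell and pack the washed particles identically, then divide mass lost at about 350–425 °C by wet mass. I'll plot that against overall PEG and use the line for any adjustments.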